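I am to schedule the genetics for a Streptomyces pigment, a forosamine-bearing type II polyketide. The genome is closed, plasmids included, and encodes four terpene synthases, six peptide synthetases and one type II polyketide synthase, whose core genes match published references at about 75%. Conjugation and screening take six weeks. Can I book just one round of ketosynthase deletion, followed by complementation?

My timetable appears to hang on a moderate match between conserved genes. Such scores probably say more about descent than about product. Where several clusters compete, the producer can trail on every core gene, and if it held the sugar genes I would provisionally credit it with the whole molecule, backbone included. Following the scores there could cost six weeks. Labs differ on whether ranking misleads, so assignments need checking.

But misranking needs a rival, and this genome has just one synthase of the right type. Since the sequence is closed, no second one can be hiding in a gap. The 75% isn't choosing between anything.

I'll book the single round. The deletion should remove the pigment and complementation should restore it, which is the ordinary check and all that the schedule needs.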